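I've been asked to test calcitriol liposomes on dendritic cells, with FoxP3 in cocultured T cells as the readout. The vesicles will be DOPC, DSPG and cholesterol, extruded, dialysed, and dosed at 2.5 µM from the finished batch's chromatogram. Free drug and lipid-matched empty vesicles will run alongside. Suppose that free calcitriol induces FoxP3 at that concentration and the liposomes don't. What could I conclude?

A weak response to a purified carrier makes me ask whether the cargo was ever there. If it drops out during preparation and the dose is reckoned from the input, simple underdosing passes for failed delivery. DSPC liposomes invite that mistake, since they hold only about 2% of their calcitriol, probably through exclusion by closely packed chains.

But these are DOPC vesicles, for which about 60% is normal, and their dose comes from the finished material. Whatever escapes during preparation is already accounted for, so both sets of wells really will receive 2.5 µM.

I could therefore read the result in the ordinary way: at an equal dose, this formulation is less active than free calcitriol in this assay. I'll run it as written.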